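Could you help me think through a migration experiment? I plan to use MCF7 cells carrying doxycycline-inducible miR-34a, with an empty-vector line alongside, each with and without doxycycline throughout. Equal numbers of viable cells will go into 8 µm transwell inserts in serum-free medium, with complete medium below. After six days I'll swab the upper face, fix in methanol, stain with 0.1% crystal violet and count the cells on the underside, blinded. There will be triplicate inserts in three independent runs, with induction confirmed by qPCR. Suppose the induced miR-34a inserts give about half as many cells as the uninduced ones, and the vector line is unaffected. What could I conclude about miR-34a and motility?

A transwell count reflects how many cells cross the membrane, and also how many divide or die on either side. Over six days, the serum gradient fades and MCF7 cells can double several times. miR-34a represses CDK4/6, cyclin D1 and BCL2, promoting arrest and apoptosis, and just one lost doubling would halve your count with no change in movement. The vector line controls for doxycycline, but cannot separate these effects.

You could conclude that miR-34a reduces underside cell numbers, but not that it reduces motility. Pre-induce the cells, shorten the assay to about 24 hours, and measure viable cell numbers in matched wells. If too few cross in that time, track individual cells by time-lapse imaging.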